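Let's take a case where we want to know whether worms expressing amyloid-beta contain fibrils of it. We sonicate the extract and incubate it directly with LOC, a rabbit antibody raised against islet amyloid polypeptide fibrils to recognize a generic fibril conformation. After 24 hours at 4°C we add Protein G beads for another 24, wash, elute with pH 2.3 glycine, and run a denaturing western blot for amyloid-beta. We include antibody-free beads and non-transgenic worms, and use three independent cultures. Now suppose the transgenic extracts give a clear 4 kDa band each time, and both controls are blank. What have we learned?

Let's follow the peptide. In the worm it could be monomer, oligomer or fibril. Sonication puts all of these into the extract and fragments the larger assemblies, and nothing then removes the soluble forms.

Next it meets LOC. Being raised against a different peptide makes sequence recognition less likely, but conformational selectivity is not absolute. Antibodies of this class also recognize soluble oligomers with fibril-like structure, and weak monomer binding has not been excluded. Would that be enough? With a sensitive western and a large soluble pool, capturing perhaps a percent could give a clear band. That is a realistic amount.

The peptide also spends 48 hours in extract. Cold and dilution slow aggregation, so extensive new fibril formation is less likely, but small assemblies could form and be captured.

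Finally, acid elution and SDS release monomer from whatever was bound, while resistant fibrils may stay on the beads or in the well. Our 4 kDa band therefore carries no record of its original state. Blank beads exclude sticking to the resin, and blank non-transgenic worms establish the band's identity. Neither tests soluble amyloid-beta against LOC.

We have learned that the extracts contain amyloid-beta that LOC can capture, but we have not shown that the worms contain fibrils. We should spike control extract with monomer or fibrils and process both, with and without a proteinase K treatment shown to remove the soluble peptide. Protease-resistant capture from transgenic worms, backed by immunogold electron microscopy or amyloid staining in intact animals, would make the case.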